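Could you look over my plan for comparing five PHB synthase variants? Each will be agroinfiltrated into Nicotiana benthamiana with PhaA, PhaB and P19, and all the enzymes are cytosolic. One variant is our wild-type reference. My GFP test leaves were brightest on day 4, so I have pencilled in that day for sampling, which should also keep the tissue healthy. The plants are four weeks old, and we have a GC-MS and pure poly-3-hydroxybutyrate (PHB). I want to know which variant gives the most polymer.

Move the harvest to day 13 and add a second infiltration on day 5. Cytosolic PHB accumulates slowly and can be undetectable at days 3–5, even though GFP peaks then. Sampling early to spare the tissue could leave you with five apparently inactive variants.

1. On day 0, bring the pathway and P19 strains to one OD600, either 0.5 or 1.0, and mix them equally. Infiltrate mature leaves and outline the patches. Use about ten biological replicates per variant, plus controls lacking the pathway.
2. On day 5, prepare identical mixtures from fresh cultures and infiltrate the same patches, including the controls.
3. On day 13, note any damage, then weigh and freeze about 100 mg per sample.
4. Grind the tissue. Wash it once with methanol and twice with ethanol, for one hour at 55°C each time.
5. Add 0.5 mL chloroform, 1.7 mL ethanol, 0.2 mL hydrochloric acid and methyl 3-hydroxyvalerate as internal standard. Heat for four hours at 100°C in suitable sealed tubes in a fume hood.
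6. Cool, add 4 mL of 0.9 M sodium chloride and silylate some of the lower phase.
7. Monitor m/z 189 for the PHB derivative and 203 for the standard. Calibrate their ratio against pure PHB and divide by tissue mass.

Rank the variants only if the wild type exceeds both the controls and the quantification limit. Do not discard one for a blank day 13 immunoblot, because polymer can remain after the enzymes have faded. A higher yield may reflect better enzyme stability as well as better catalysis.

This timetable works, but it is not a proven optimum, and the separate contributions of the second infiltration and the longer wait are unknown. Keep both unless your own pilot shows that you can measure polymer with less.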